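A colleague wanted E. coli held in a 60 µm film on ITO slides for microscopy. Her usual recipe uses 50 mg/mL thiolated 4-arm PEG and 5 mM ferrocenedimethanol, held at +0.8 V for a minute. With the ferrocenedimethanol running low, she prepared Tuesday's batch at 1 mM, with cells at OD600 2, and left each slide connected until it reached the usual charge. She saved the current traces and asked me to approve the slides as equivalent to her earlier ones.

I would not approve them without imaging, because they probably carry very little gel. With live E. coli and less than about 2 mM mediator, charge can accumulate while the film barely grows. The likely reason is that cells reduce the oxidized mediator, which cycles back to the electrode without crosslinking any thiols. Waiting longer helps only when oxidant arrives comfortably faster than it is diverted. Her modest cell density offers no protection.

She should make fewer slides at 5 mM and +0.8 V, where 60 s should give about 60 µm. She should also label about 0.1% of the PEG with a fluorophore distinct from the cells and measure rinsed films in confocal stacks.

To economize later, she can test 0.5–5 mM for 10–120 s with cells present and a fixed delay after loading. She should plot thickness and trapped cells against Q = ∫I dt for each concentration, rejecting any whose thickness stays flat.

The 2 mM boundary rests on one formulation, and runs much beyond two minutes are untested, so her longest runs need direct inspection too.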